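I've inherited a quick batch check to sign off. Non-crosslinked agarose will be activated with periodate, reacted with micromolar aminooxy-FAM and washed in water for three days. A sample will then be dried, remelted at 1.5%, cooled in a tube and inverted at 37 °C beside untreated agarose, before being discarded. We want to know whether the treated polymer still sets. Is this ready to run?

The plan relies on water to clear a reagent out of a gel, and gels can be very slow to let go. Three days will probably leave much of the FAM unattached. In an imaging experiment, that fraction would move about while being counted as fixed, and I'd want the agarose reprecipitated from DMSO and soaked in acetone.

For it to mislead me, though, the answer would have to depend on the dye. Here I'm only watching whether a plug stays in an upturned tube. A micromolar trace of fluorescein can neither set a liquid nor melt a 1.5% gel, and the sample goes in the waste afterwards.

It's ready. I'll keep the water wash and invert the tubes as written.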